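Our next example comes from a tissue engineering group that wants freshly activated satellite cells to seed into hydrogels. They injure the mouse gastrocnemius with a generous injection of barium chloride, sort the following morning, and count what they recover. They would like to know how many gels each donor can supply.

That depends heavily on how much they inject, because the injury kills the very cells they hope to harvest. In the tibialis anterior, 10 µL of 1.2% solution costs about half overnight. Fifty costs far more and postpones division, although the muscle eventually recovers. So they should start small. Those volumes are not validated for the larger gastrocnemius, so they should try 10 µL, compare 18-hour counts with uninjured muscle, and check sections for coverage, improving placement before adding liquid. Gels per donor is then a cautious pilot yield divided by cells per gel.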